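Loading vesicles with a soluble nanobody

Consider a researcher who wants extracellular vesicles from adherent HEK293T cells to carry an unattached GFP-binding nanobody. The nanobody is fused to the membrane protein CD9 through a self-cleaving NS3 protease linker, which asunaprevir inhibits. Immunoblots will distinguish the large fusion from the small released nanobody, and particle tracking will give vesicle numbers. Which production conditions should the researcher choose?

The intuitive approach is to inhibit the linker during production and wash the inhibitor away afterward, but cleavage need not resume in purified vesicles. For CD63-TimeSTAMP-Cre from Expi293F cells, it does not resume even over days of warming. Free Cre is obtained by producing the vesicles without asunaprevir, probably because some fusion is sorted into them before it cuts itself.

A different anchor, cargo and cell line call for a small comparison before scale-up. Prepare vesicles with 0 and 3 µM asunaprevir, and sample each batch at isolation and after 24 hours at 37 °C. Load the same number of particles in every lane and compare the intensity of the released nanobody band. Include vesicles from cells expressing unanchored nanobody to measure passive loading. Confirm that the cargo is inside by showing that added protease destroys it only when detergent is present.

The researcher should then adopt the drug only if it gives more free nanobody per particle. If warming increases the small band, the incubation belongs in the protocol, and if the band is unchanged, the vesicles should be used as isolated.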